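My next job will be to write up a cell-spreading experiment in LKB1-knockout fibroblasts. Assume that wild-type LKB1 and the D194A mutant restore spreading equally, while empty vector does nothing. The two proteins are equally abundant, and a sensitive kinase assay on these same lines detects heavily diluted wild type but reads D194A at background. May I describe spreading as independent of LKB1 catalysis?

I would hesitate if the rescue came from K78I, because that allele reportedly holds on to about a tenth of its activity and can pass off a catalytic function as a structural one. But my mutant is D194A, and it has already been shown to be inactive in these very cells, at the same abundance as wild type. The positive and negative controls behave as they should, so I have nothing to add to the experiment. I'll take the rescue at face value and write that it supports a kinase-independent role for LKB1 in spreading.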